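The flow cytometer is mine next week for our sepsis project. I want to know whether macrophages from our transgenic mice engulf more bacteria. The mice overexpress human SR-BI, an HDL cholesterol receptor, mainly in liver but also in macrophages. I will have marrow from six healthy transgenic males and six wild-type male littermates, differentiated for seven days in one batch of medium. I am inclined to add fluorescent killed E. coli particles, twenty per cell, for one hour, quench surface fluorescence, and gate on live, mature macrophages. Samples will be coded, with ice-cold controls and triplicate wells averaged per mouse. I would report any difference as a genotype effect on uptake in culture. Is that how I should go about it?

Overexpressing SR-BI in liver lowers circulating HDL, so our first question is whether a difference could come from the animals' lipid environment. That would complicate work on freshly isolated macrophages. Ours, however, will grow from precursors through several divisions over seven days in the same medium, replacing or diluting most of the lipid they arrived with. Any lasting imprint on the marrow would still follow from genotype, and a genotype effect in culture is all we intend to claim.

SR-BI can also bind bacteria, so transgenic cells might look brighter simply by holding more particles on their surface. Quenching removes that external signal, and the ice-cold controls, where binding continues but engulfment essentially stops, show how much escapes the quench. Because the particles are killed, bacterial growth or survival cannot distort the count either. If the genotypes differentiate or survive unequally, gating on live, mature macrophages keeps immature and dying cells from passing as poor engulfers.

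Twenty particles per cell for an hour might make most cells positive, which raises the possibility of a ceiling. But a positive cell keeps getting brighter as it takes in more, macrophages can hold dozens of bacteria, and such small particles settle slowly enough that the supply is unlikely to run out within the hour. The cytometer records that brightness for every cell, so greater uptake should remain visible.

As for the statistics, averaging triplicates leaves six independent values per genotype, which correctly treats the mouse as the unit. That gives good power for a difference of about 1.8 standard deviations between mice, so a subtle effect could be missed, but a detected one would be no less legitimate. Using male littermates and one medium batch limits background variation, and coding keeps our expectations out of the gates.

Yes, this is how we should go about it. I am confident that the design supports the conclusion as worded, so we can use next week's cytometer time as planned.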